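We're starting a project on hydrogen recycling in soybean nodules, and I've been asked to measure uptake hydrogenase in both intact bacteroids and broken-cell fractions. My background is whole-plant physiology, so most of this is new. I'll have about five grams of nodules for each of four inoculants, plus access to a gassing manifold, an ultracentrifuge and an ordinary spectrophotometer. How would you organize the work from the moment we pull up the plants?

I'd isolate bacteroids on harvest day, assay some intact, and freeze the rest for fractionation, measuring hydrogen-dependent methylene blue reduction throughout. Practice first on nodules from a known uptake-positive strain such as USDA 110, because many inoculants lack the enzyme.

Pick nodules onto ice, then rinse, blot and weigh them. Divide each treatment into three lots of about 1.5 g from separate plants. Crush each in 10 mL of cold, argon-sparged 50 mM potassium phosphate, pH 7.4, containing 0.15 M NaCl, with 20 mM ascorbate and 0.5 g insoluble PVPP to control phenolics. Filter through cheesecloth, remove debris at 300 g for five minutes, and pellet the bacteroids at 8,000 g for ten. Wash twice without ascorbate, which reduces the dye, and resuspend in 3 mL. Keep a third for intact assays and freeze the remainder in liquid nitrogen.

For fractionation, sonicate on ice under argon in ten-second bursts totaling two to three minutes, or use a French press if you can borrow one, since it heats less. Remove unbroken cells at 10,000 g for ten minutes, save some lysate, and spin the rest at 100,000 g for an hour. Assay the lysate, supernatant and resuspended membranes, recording volumes to calculate recovery. Most activity should be in the membranes.

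For the assay, bubble hydrogen for ten minutes through a stoppered cuvette containing 2 mL of 50 mM phosphate, pH 7, and 50 to 100 µM methylene blue, venting into a hood. Inject 10 to 50 µL of sample and follow bleaching at 570 nm and 30 °C. Subtract an argon control, since bacteroids also reduce dye using their own reserves. Calibrate with dye standards, counting one hydrogen per dye reduced, and report rates per milligram of protein.

If rates lag, preincubate samples under hydrogen for 30 to 60 minutes. Dye entry can limit intact-cell rates, so borrow a hydrogen electrode if you need physiological, oxygen-coupled uptake.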